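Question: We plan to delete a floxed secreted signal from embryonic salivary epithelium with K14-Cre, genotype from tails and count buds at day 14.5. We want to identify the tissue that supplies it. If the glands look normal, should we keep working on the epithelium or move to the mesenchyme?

Best answer: Stay with the epithelium. Moving on assumes that your tool reached everything, and overlooked cells make real differences fade. In injured mouse hearts, a reporter misses many activated fibroblasts, probably through lag, which muddies comparisons with the "negative" cells. Your undeleted cells could keep secreting, so you'd discard a real source.

Early Shh-Cre can likewise miss a Wnt5a lung branching defect that later Sox9-Cre shows, probably owing to partial deletion. Experience is mixed across labs, so check your glands. Probe the floxed exon in individual epithelial cells during budding, and ideally repeat with an independent driver and Cre-only controls. Short of near-complete loss, report normal budding for that genotype and stage, and state that an epithelial requirement remains possible.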